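Pooled stem cell screens are meant to find transcription factors that trigger differentiation. Strong factors act within a day, but their cells then divide slowly and die more often while their neighbours multiply. A harvest several days later loses some of the best hits.

Single-molecule imaging times the visits of PP7 coat protein to an RNA hairpin. In cells, for unknown reasons, a visit lasts only seconds, so widely spaced frames miss most visits. The mechanisms differ, but in both cases the evidence can vanish before anyone looks.

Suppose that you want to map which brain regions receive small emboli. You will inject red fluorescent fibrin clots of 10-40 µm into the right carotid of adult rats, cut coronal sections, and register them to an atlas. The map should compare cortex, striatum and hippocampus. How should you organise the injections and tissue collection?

This job infers arrival from later presence. Wherever objects are removed after arriving, that inference gets worse with every delay.

| Part | Screen | Imaging | Brain map |
|---|---|---|---|
| Evidence | Responding cells | Bound protein | Lodged clots |
| Loss | Death and overgrowth | Unbinding | Clearance |
| Unwatched period | Days before harvest | Gap between frames | Survival time |

A late map would therefore show embolised regions as spared. Unlike a hairpin, which is revisited, the brain gets one dose, so there is no second chance.

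The deadline has to be learned from the animal. Although clots persist for days in mice, limited evidence shows that small ones can disappear from both vessels and parenchyma in rats within 24 hours. Collect the mapping brains immediately after injection, and pilot 1, 3, 6 and 24 hours before allowing any longer wait. Mix in a low, known dose of green polystyrene beads, count both colours in the same sections, and exclude rats with few or no beads as failed injections.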